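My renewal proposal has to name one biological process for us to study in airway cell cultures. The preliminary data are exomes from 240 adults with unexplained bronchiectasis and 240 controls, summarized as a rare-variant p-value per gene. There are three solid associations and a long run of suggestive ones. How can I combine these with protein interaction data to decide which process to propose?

Start by limiting your candidates to network genes with Benjamini–Hochberg FDR under 0.5, calculated over every gene tested. If you get fewer than 20, which you probably will, take the 20 highest-ranked network genes instead. Feed HotNet2 −log p for those and zero otherwise.

Because it mainly retains connected genes from that input, three genes are too few to reveal a process, whereas 50 or 100 could build your proposal around mostly spurious members. Base the aim on a group that recurs across the four edge thresholds, after checking each gene's support.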